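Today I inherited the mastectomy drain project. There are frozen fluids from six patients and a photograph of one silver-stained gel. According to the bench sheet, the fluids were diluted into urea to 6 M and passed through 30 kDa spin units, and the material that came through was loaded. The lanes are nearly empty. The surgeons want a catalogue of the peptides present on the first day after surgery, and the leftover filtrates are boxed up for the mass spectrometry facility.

I'll hold that box back. Urea by itself gets peptides out of wound fluid poorly, and the instrument cannot identify what never reached the filtrate. Adding RapiGest or trifluoroacetic acid (TFA) before the spin gives more bands and more identifications. They probably loosen peptides from large proteins or the membrane, though that explanation is untested.

My first job is therefore to extract one patient's original fluid three ways.

1. Each tube gets 100 µL of fluid and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. One includes RapiGest at 0.05% final, one includes TFA at 0.1%, and one has no additive. I won't skimp on fluid, since smaller inputs cost identifications.
2. The tubes stand for 30 minutes at room temperature while I rinse 30 kDa regenerated cellulose filters with buffer.
3. I spin for 30 minutes at 14,000 g, wash each filter with 100 µL of its extraction buffer, and pool that wash with its filtrate.
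4. About 22 µL goes on a 10–20% Tricine gel for silver staining, next to 1 µL of unfiltered fluid.
5. Another 80 µL gets 5 µL of 10% formic acid, StageTip desalting and LC-MS/MS, with no digestion. The search uses nonspecific cleavage and a 1% false discovery rate, allowing methionine oxidation and deamidation.

If the additive lanes are richer, extraction limited the old gel. I'll pick the buffer for all six patients by unique peptide count, because protein totals can look alike despite different peptide yields. The evidence behind these conditions is slim, so my own comparison decides.

I'll also divide one preparation between two filters. Matching lanes can still share only a little over half their identifications, so I need repeated preparations and injections before listing anything as absent. The catalogue will cover roughly 700–6,400 Da and won't measure absolute recovery.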